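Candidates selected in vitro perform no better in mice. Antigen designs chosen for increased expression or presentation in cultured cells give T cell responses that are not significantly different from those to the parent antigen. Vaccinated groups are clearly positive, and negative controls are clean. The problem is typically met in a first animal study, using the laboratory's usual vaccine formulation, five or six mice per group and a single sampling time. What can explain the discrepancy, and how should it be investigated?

Most often the experiment could not have detected the improvement. The usual vaccine dose tends to be chosen for a strong response, so antigen may no longer be limiting. Five or six mice per group can also easily miss a twofold difference.

Check the confidence interval for the fold difference first. If it includes a worthwhile gain, the result is inconclusive. Exclude assay saturation too, such as crowded ELISpot wells. Then titrate the parent in three- to tenfold steps and compare candidates on the rising part of the curve, sizing groups from the observed variance. Add serial bleeds and a peptide titration, since one time point at saturating peptide misses differences in persistence and avidity.

An adenoviral vector can hide an advantage even across a titration, possibly because each transduced cell still makes ample antigen. If you use one, compare tied candidates in a weaker format, such as low-dose mRNA, before dropping them, and check that any winner is no worse in the intended vector.

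If the candidates still match, the screen may be measuring the wrong thing. Expression in a cell line need not predict presentation by dendritic cells, and rapid degradation can improve direct presentation while reducing cross-priming. Retest in primary dendritic cells with the relevant MHC, using the actual vaccine, and include antigen-expressing donor cells to assess cross-presentation. For a human vaccine, include human dendritic cells, since mouse cells may miss the gain.

Should better presentation still bring no benefit, the limit is probably the T cell repertoire, tolerance or CD4 help, and changing the epitopes, helper content or adjuvant is the better investment.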